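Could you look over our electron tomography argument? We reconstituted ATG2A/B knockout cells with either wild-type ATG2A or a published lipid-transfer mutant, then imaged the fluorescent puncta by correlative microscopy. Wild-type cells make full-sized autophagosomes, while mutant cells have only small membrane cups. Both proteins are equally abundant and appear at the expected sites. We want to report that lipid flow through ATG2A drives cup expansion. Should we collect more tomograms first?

Spend the effort on testing whether your mutant can hold two membranes together. A cup could stall because lipid cannot pass through ATG2A, or because ATG2A fails to attach it to the donor membrane. Correct puncta could reflect binding to just one side, and more images of stalled cups will not separate these explanations.

Some ATG2A transfer mutants reportedly tether poorly. The evidence is slight, unquantified and purely in vitro, so look for measurements on your exact variant. If there are none, proceed as follows.

1. Purify both proteins and measure how well they capture fluorescent liposomes onto bead-bound membranes.
2. Use a dilution series, since excess protein can mask weak tethering, and include beads with no added protein.
3. Compare transfer using matched lipids, vesicle sizes and partners, such as WIPI4.

If capture is normal and transfer is lost, your tomograms support a need for transfer during expansion. If capture is reduced or remains untested, report that the mutated residues are needed beyond targeting, and that a transfer requirement is plausible but defective tethering has not been excluded.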